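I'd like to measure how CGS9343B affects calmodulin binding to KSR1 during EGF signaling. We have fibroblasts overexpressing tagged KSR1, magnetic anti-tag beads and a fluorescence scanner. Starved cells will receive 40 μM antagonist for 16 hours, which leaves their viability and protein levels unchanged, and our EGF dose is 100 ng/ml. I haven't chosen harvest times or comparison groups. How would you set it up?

Toxicity is the obvious concern with so long a treatment, but your unchanged viability and protein levels answer it.

The harder issue is that you are testing a drug against a baseline that may move. Stimulation can dissolve an interaction as well as create one, and blocking a dissolution leaves treated cells with more complex than their controls.

Here EGF rapidly frees KSR1 of calmodulin, and CGS9343B stops this while sparing the resting complex. Sample only resting cells and you would call the drug inert. Sample only stimulated cells and you might claim that it increases binding generally.

Begin by comparing 1 mM calcium with 1 mM EGTA in lysis and washes. Chelation abolishes this binding, so expect to continue in calcium, where differences established in the cells persist for hours. Next, map EGF alone at 0, 1, 5 and 10 minutes, and pick a point of complete release. At that time, collect vehicle and drug samples, each with and without EGF, in at least three independent experiments. Blot for receptor activation too, since an upstream block could also preserve the complex. Express calmodulin per precipitated KSR1, relative to resting vehicle, and compare the change caused by EGF. Expect a drop of about 1 with vehicle and almost none with the antagonist.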